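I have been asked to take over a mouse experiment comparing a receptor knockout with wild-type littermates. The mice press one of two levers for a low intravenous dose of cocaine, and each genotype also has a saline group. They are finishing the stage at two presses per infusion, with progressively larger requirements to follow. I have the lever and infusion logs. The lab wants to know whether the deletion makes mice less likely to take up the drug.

My first instinct is to remove every mouse without a lever preference. But cheap infusions let a mouse dose itself by pressing everywhere. If knockouts are merely slower to discriminate, I would make them look insensitive to cocaine reinforcement.

So I need intake and preference scored separately, over rolling three-session windows. Intake passes when mean infusions exceed the upper 95% confidence limit for that genotype's saline mice in matching sessions: mean + t × SD/√n, with n controls and n − 1 degrees of freedom. Preference passes at two active presses per inactive press.

Every mouse with a patent catheter and passing intake goes forward. Those first showing preference during an escalation window that I choose now become late acquirers and contribute demand data. I won't retest intake, since price suppresses it. Low takers and mice that never discriminate remain non-acquirers.

I'll report proportions and demand with and without the late mice. Support for this approach is limited and comes from rats, so I'll also see how often my saline mice pass both tests.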